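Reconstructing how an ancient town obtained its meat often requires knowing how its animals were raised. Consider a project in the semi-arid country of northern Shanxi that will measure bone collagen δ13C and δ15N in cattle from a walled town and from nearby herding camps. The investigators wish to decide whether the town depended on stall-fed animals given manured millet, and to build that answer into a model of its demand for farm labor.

The labor model is only as sound as the identification of fodder, and higher values of both isotopes in town cattle would not secure it. In the region's ungrazed grassland, summer foliage of wild annual C4 herbs exceeds that of biennial and perennial C3 herbs by an average of about 2‰ in δ15N. Cattle eating more of these weeds could resemble stall-fed animals, and the model would then count work that nobody did.

Begin with the plants. The offset depends strongly on species, and published values differ from one laboratory to another, occasionally in sign, so it must be checked for the locality. Obtain δ15N and nitrogen concentrations for the principal forage species at several unmanured sites. Make comparisons within each site, as variation between sites can be larger than the offset itself. Weight the species by their expected contribution to dietary nitrogen, and calculate D as the C4 value minus the C3 value.

Next, derive the C4 fraction, f, of each cattle group from δ13C. When the forages differ in nitrogen concentration, replace it with

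f × N4 / (f × N4 + (1 − f) × N3),

where N4 and N3 are the concentrations in C4 and C3 forage.

For comparable cattle on a common baseline, the quantity to interpret is

R = (δ15N_town − δ15N_camp) − D × (f_town − f_camp).

Preserve the sign of D, and omit the correction when D lies tightly around zero. Propagate uncertainty from D, the dietary estimates and both group means. If no usable D can be obtained, state whether the conclusion withstands positive, zero and negative offsets.

When R cannot be distinguished from zero, wild forage accounts for the difference, although crop feeding is not ruled out, and no manuring labor should be entered on isotopic grounds. When R is clearly positive, weigh manuring against dung-enriched pasture, unrecognized baseline differences and physiology, and run it as one scenario in the model, based on R instead of the raw difference.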